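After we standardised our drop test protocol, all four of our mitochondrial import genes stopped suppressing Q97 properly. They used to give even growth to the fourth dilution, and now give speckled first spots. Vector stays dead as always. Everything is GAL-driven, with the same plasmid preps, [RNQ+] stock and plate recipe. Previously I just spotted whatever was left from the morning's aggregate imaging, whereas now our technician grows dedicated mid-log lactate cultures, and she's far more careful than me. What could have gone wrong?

My best bet is that you standardised away a galactose pre-induction. If your leftovers came from aggregate imaging, they had already spent hours in galactose, so protected cells had time to emerge and multiply. The lactate cells meet Q97 and the suppressor together on the plate, and Q97 aggregates within hours, before most are protected. Speckled first spots fit this. Count those colonies, because if they recur with your genes and not with vector, they still support suppression.

The next candidate is lactate itself, if your imaging cultures were grown in something else, such as raffinose. Respiring cells have a heavier import load and induce GAL genes quickly, so Q97 may hit harder. Growth phase comes third, as your leftovers may have been denser, and cells leaving log phase tolerate stress better.

One experiment separates these. Have your technician grow vector and your best two suppressors in lactate and in your old preculture medium, if different. Split each, give half 2% galactose overnight (or your imaging conditions, if known), then match ODs and spot on the same galactose and glucose plates. Add a denser uninduced culture and a real imaging leftover. Pre-induced glucose spots may be unequal, since Q97 kills cells during preculture. Whichever condition restores even growth while vector stays dead goes into the protocol. If even the leftover fails, retransform freshly streaked cells and try a new batch of plates.

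Before trusting the restored rescue, check that liquid induction isn't enriching cells that have lost Q97 expression. Compare viable counts on glucose and the fraction of cells with Q97 signal and foci at spotting, then check cells from the rescued spots too. Your genes may also work by gradually eroding the Rnq1 seeds that Q97 needs to aggregate. To check, express them without Q97 and compare soluble and pelleted Rnq1 against vector after one and seven days. Gene-dependent seed loss is real suppression, though it doesn't show protection of cells that remain [RNQ+].

If pre-induction is the answer, express the suppressors from a constitutive promoter and spot straight from lactate, with a short polyQ control. Rescue there would support a need for a head start. Otherwise, report the suppression as dependent on prior galactose exposure.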